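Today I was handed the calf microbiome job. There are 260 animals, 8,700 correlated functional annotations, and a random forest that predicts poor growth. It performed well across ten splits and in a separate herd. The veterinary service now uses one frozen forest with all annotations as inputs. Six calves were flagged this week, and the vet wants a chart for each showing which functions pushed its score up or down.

Correlated annotations can stand in for one another, so their ranks move between refits even when accuracy stays put. That would worry me if I were cutting each split's ranking at its knee and keeping only unanimous selections. I would then start with Gini averaged over about 20 forests, since SHAP can leave that intersection empty. Support for that preference is mixed, so I would check selection frequencies on shared splits. I would also revisit early pruning rounds if the classes separated easily.

But this service runs one frozen forest with every input retained. I am neither intersecting lists nor pruning, and the ten splits only assessed performance. Nothing can drop out through a missed cutoff.

Ordinary SHAP suits the request, whereas global Gini importance cannot explain an individual calf. I will run TreeSHAP on the deployed forest, verify that the baseline plus contributions equals each score, and draw six waterfall charts. My captions will say that these describe the model's prediction, that related functions can share credit, and that they do not establish causes.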